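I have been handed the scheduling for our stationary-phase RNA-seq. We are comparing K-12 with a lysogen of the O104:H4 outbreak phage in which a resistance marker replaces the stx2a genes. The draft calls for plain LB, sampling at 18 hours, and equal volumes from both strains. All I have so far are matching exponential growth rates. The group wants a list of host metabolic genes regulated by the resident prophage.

I need to know whether the lysogen will still be intact at 18 hours. Matching rates do not promise that. This phage can apparently induce on its own in early stationary phase, dragging OD down to some 10-30% of the parent's final value. I could end up sequencing the remains of a lysing culture and calling it metabolic regulation.

The marked derivative is untested, but with intact induction and lysis genes I expect a crash. I would not assume one for 933W, whose uninduced release can be undetectable.

I will therefore run a full 24-hour pilot under our own aeration, with uninduced titers, and note the peak and 1 − final/peak. For each candidate medium, I will compare the exponential starter with the final whole culture by qPCR. Each cycle by which Ct(phage) − Ct(chromosome) drops means roughly a doubling of their ratio. A big rise alongside falling OD would support induction. Viable counts and prophage PCR on survivors will complete the check.

If it crashes, I will sample both strains before the decline, or pilot glucose minimal medium instead.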